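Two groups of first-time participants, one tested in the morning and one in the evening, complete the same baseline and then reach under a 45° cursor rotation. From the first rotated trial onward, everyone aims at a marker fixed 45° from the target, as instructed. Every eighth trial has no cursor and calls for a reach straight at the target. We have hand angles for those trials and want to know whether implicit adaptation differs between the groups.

A hasty verdict that strategy contaminates this comparison would throw away a usable result. To see why, write a probe reach as

probe = implicit + λ × aim,

where λ is the fraction of aiming that survives the instruction to go straight. With a similar λ in both groups, the difference is

Δprobe ≈ Δimplicit + λ × Δaim.

The last term causes trouble when one condition involves more aiming. The classic case is relearning, when people promptly recall a strategy that first took many trials to find, and probes suggest implicit savings that may not exist.

Here the marker sets the aim at 45° for everyone throughout. Hence Δaim = 45° − 45° = 0, and Δprobe ≈ Δimplicit. Leakage could raise both groups' absolute values, but a shared offset drops out of their difference. Neither group has undergone washout, and their normal-feedback practice is equal.

Go ahead with the probes. Subtract each person's baseline, average within predefined windows, and compare the groups with a two-sided test and a confidence interval.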